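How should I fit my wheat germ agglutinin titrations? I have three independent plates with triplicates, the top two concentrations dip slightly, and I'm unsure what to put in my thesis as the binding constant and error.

Fit each plate separately and report the geometric mean of the three EC50 values, with an error calculated between plates. Call it an EC50 or apparent Kd, because WGA is multivalent and the value depends on coating density and washing.

1. Subtract the matching background at each concentration, ideally from blocked wells given the same WGA. Plot absorbance against log concentration.

2. Look at the dip before fitting. If it is within the replicate scatter, keep those points. If it recurs on all three plates, it is probably a mild hook effect, commonly attributed to crowded, weakly attached lectin washing off. Check also whether rising background has caused it through subtraction.

3. Fit a four-parameter logistic curve to each plate's individual wells, estimating log EC50, slope, top and bottom. Fix the bottom at zero if the low end is poorly defined. Unweighted fitting is usually fine, but check the residuals for trends.

4. Fit with and without the top two concentrations. If the EC50 shifts by less than the variation between plates, keep everything and say so. Otherwise, exclude them from all plates, show them as open symbols and give both results. If that leaves no plateau, repeat with more points around the shoulder or call the estimate approximate.

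5. Calculate the mean and SD of the three log EC50 values. Your n is three, since triplicates only measure variation within a plate. The 95% confidence interval is the mean plus or minus 4.30 times SD divided by the square root of three. Take antilogs of the mean and both limits, which will give an asymmetric interval.

In the thesis, write "EC50 = X nM (95% CI Y to Z; three independent plates, each in triplicate)" and list the individual values. State the coating concentration and whether molarity refers to the dimer, about 36 kDa, or the monomer. If you need a true solution affinity, use isothermal titration calorimetry with a soluble ligand.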